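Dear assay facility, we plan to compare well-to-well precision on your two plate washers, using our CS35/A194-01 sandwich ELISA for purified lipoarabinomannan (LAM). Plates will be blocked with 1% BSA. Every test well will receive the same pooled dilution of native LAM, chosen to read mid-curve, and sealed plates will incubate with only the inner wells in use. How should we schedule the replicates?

Edge evaporation is the usual concern, but sealing the plates and using inner wells takes care of it.

Your readout does depend on antibodies reaching particular sites, and obstructed sites make an antigen seem scarcer than it is. Esters probably block many of LAM's arabinan termini, which would explain why alkali-treated LAM saturates this sandwich at about 8- to 10-fold lower concentration. To spoil a comparison, though, the obstruction must differ between groups or leave too little signal. Your wells share one pool and read mid-curve, so neither applies.

Keep the LAM native, and book no extra preparation time. We suggest two plates per washer on each of three days, alternating which machine goes first. Incubate the antigen for 90 minutes, keep development times equal, and compare within-plate coefficients of variation between washers, day by day.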